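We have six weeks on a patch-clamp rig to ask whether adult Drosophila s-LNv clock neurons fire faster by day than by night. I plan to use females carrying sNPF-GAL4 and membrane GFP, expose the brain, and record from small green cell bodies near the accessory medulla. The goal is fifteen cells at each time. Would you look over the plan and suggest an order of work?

Before your rig time begins, find out whether your stock marks s-LNvs at all. About four per hemisphere are reported to contain sNPF, but at least one sNPF-GAL4 line labels roughly none in females, even with antibody-stained 40xUAS-mCD8::GFP. Because the driver labels many other neurons, a small green cell in about the right place could be something else.

Cross your driver to that reporter and stain about five female brains for GFP and PDF. Locate the s-LNvs in the PDF channel, then score each for GFP. Bright mushroom bodies tell you that the cross and GFP stain succeeded, but they say nothing about clock cell coverage.

If about four s-LNvs per side are positive, confirm that you can see them live with your recording reporter. If only a few are, schedule dissections from that yield. Changing to males is no dependable rescue, since they average under half a cell per side in the affected line. If your count is near zero, validate PDF-GAL4 on the rig and use it for the recordings.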